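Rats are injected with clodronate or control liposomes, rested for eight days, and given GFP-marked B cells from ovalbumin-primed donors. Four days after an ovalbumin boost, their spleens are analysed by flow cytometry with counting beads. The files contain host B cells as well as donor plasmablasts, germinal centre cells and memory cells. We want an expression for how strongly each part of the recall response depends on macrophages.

Let a spleen contain B cells numbering B, of which a fraction f belongs to one donor subset. The measured count is N = B × f. Dividing treated by control gives:

N ratio = B ratio × f ratio.

Clodronate can sharply lower B even after the rest period. If B halves and donors follow, every count halves without any priming defect. Dividing out B isolates the remaining effect. Therefore calculate 100 × subset events ÷ total B cell events for each rat, including plasmablasts in the denominator. Compare log values, blocking by experiment, and report B separately. Use host B cells if donors are abundant.

This derivation assumes that donors track the pool, so examine unboosted recipients of both treatments. Matching donor frequencies support the division, whereas matching donor counts favour keeping N. If neither matches, divide N by that treatment's mean unboosted donor count.

Uniform loss also cancels from subset ÷ all donor cells, so a selective defect should lower that share too.

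The evidence is limited, comes from mice and varies between laboratories. Check whether B actually falls in your rats.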